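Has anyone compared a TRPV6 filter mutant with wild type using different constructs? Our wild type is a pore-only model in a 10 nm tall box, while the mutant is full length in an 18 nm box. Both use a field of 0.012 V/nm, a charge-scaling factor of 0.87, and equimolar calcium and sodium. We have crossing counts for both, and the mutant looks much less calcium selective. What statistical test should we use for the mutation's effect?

Hold off on the test, because your systems ran at different voltages. Effective voltage is the scaling factor times the field times the box height, V = fELz. That gives about 104 mV for wild type and 188 mV for the mutant. In a simulated calcium channel, a gap of that size can take a preference of tens to one down to nearly nothing, without any mutation. The evidence is mainly from CaV1. TRPV models trend the same way, but your threshold may differ.

1. Rerun at one effective voltage of about 100 mV or less. For 100 mV, use about 0.0115 V/nm in the short box and 0.0064 V/nm in the tall one. Ideally, use the same construct too. Matching both at 188 mV could hide a real difference by making both unselective.

2. Confirm that both models scale ions and charged side chains, omit overlapping NBFIX corrections, and use a calcium radius fitted to a 0.242 nm Ca–water oxygen distance. Tune f against wild-type experimental conductance near 100 mV, then validate on data you did not fit.

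3. Recover the lost events with longer trajectories and replicates, allowing tens of microseconds per system.

4. At each voltage, compare sodium conductance and filter occupancy with and without calcium. Calculate conductance as Nq/(tV), with N crossings, time t and unscaled charge q. This shows whether calcium still blocks sodium in your channel.

5. Report each ratio with its counts and an exact interval, since a few sodium events leave severalfold uncertainty. If crossings are roughly independent and replicates agree, apply Fisher's exact test to the matched-voltage counts. List the original runs separately.

6. Cross-check with free-energy profiles that include the incoming calcium as well as the resident ions. These help explain a difference, but zero-field barriers do not predict driven crossing ratios.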